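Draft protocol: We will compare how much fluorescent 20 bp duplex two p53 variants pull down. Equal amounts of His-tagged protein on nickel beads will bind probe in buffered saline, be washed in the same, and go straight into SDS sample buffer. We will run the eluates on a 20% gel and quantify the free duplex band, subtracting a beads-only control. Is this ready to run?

Comments: The obvious concern is probe sticking to the beads, which your subtraction handles.

Your readout also relies on a treatment completely undoing an association. Protected material can escape such treatments, much as bacterial DNA in ethanol-stored milk can survive a digestion that clears host DNA. Indeed, after mild glutaraldehyde fixation, p53 holds short duplexes through cold SDS-PAGE, placing label at the tetramer and above. Counting only free probe would then understate binding.

That retention, however, requires fixed protein. Your complexes pass from saline directly into SDS with nothing to crosslink them, so the protein will unfold and release its DNA. Proceed as drafted.

1. Bind and wash both variants identically.
2. Elute in equal volumes of SDS sample buffer.
3. Run the gel and scan the free duplex band.
4. Subtract the beads-only signal and compare the variants.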